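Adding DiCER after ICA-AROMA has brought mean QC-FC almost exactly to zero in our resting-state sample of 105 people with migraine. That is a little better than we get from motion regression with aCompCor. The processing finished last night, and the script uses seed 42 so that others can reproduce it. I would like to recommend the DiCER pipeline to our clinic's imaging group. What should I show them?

Seed 42 gives you one arbitrary ICA outcome per patient. Other seeds remove other components, the changes fail to cancel over patients, and DiCER amplifies them. Your zero could become several hundredths positive or negative, so show the group a mean and range.

Keeping inputs and settings unchanged, launch ICA-AROMA under about ten documented seeds, and make sure the decompositions are distinct. Rebuild everything after it for each seed, including tissue signals, DiCER regressors, filtering and connectivity. Score each cohort repetition on its own, using signed mean and median absolute QC-FC, as zero can also reflect cancellation.

Plot those scores with their mean, lowest and highest values beside the single deterministic aCompCor score. If it falls among them, the ranking depends on the run. Add seeds until the standard deviation over the square root of the run count is well below the gap, then bootstrap patients, paired across pipelines, for the run-averaged difference.

Include distance dependence and signal preservation for every seed. Typical spreads are not well established, so rely on your plot.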